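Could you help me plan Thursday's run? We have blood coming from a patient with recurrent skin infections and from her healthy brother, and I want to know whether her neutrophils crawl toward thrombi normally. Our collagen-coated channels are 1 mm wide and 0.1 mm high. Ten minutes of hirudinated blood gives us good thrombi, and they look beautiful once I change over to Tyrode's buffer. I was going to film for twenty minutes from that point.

Directed tracks arise while flowing blood keeps thrombi growing, probably because attractants stream downstream. In buffer or stopped flow, even her brother's cells could look slow and aimless, so skip the changeover.

Label the blood directly with 1 µM DiOC6 and 2 µg/mL Hoechst. Load 0.3 mL plus dead volume and perfuse continuously at 10 µL/min (100 s⁻¹), filming from minute ten to thirty. Before judging her cells, confirm that his crawl upstream and lie nearer thrombi than matched random tracks. Washout evidence is limited, so check its effect in a spare channel.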